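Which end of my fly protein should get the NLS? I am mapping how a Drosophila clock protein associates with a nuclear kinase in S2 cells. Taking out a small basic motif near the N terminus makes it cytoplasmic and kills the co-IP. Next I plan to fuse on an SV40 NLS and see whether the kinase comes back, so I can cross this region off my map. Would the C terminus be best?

Neither end would let you cross it off. An added NLS can rescue a co-IP even when the missing motif contributes to association, perhaps because one basic stretch replaces another in binding. How often this happens is unknown.

Go back to the intact protein and skip the fusion. Find the motif's four-residue classical NLS core and change just the third residue, where importin is forgiving. Try alanine and something gentler. Check localization, then repeat the co-IP alongside wild type and the deletion. A nuclear mutant that drops the kinase puts the motif on your map. Retained association doesn't remove it.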